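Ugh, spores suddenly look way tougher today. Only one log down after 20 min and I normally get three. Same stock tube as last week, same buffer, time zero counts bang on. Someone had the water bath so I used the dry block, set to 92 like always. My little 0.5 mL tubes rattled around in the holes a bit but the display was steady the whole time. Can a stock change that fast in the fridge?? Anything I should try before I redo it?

It's almost certainly the dry block. Tubes that rattle are surrounded by air, so they heat slowly and can sit several degrees below the display, which only reports the temperature of the metal. With a typical spore z-value of 8 to 10 °C, running just 4 or 5 °C cool would turn three logs into one. A clean refrigerated stock is very unlikely to change that much in a week.

Before redoing the full experiment:

1. Put a fine thermocouple through the lid of a dummy tube holding your usual volume of buffer, and watch it in the block for 20 minutes. That will show both slow warming and a low plateau.
2. Go back to the water bath if you can, with the sample well below the waterline, since that keeps your results comparable.
3. If you're stuck with the block, use an insert that fits 0.5 mL tubes snugly, or fill the gaps with water if the manual allows. Cover the tubes, start timing when the dummy reaches temperature, and chill samples in ice water afterwards.

If you have no probe, run the same stock in the bath and block side by side for 20 minutes. Should the bath also give only one log, check it with a reference thermometer, then try fresh buffer and another stock aliquot.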